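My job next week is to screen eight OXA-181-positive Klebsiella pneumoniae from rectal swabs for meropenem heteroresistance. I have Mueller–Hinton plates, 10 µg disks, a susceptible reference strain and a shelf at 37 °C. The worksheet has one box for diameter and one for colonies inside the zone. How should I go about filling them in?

I'll fill in the diameter at the standard time. The colony box may need another day, because with this enzyme a zone can look bare at 20 hours and be dotted by 40. So I'll photograph bare zones, pencil in "undetermined," and put those plates back with the reference strain until hour 40.

Would latecomers prove heteroresistance? No, even with the reference zone clean. They could be rare resistant cells, or ordinary ones rebounding after the isolate breaks down the meropenem around them. For those, I'll write "presumptive positive" and the hour I saw them.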